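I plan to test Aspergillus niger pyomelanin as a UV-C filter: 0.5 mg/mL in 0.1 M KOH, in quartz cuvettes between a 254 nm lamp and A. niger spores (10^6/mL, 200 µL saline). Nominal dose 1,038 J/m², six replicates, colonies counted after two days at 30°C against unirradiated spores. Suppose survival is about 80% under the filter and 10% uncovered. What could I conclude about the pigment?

The pigment is in a separate cuvette, so neither it nor the alkali touches the spores. Provided the spores sit at the same distance from the lamp, any protection must come from less light reaching them.

The uncovered sample lacks the quartz and KOH as well as the pigment, so could those explain the difference? UV-grade quartz and clean 0.1 M KOH are nearly transparent at 254 nm, with hydroxide absorbing strongly only at much shorter wavelengths. A filled cuvette loses roughly 10% of the light, mostly by reflection.

If killing is approximately exponential, 10% survival represents one log of killing, and removing a tenth of the dose would raise survival to only about 13%. Reaching 80%, or about 0.1 log of killing, requires removing roughly nine tenths of the dose. A shoulder in the survival curve would lower that requirement, but it would still be far beyond the loss from the cuvette and solvent. A KOH-only cuvette would refine the figure without changing the interpretation.

Strong absorption by the pigment is also chemically reasonable. Pyomelanin is an aromatic polymer with broad UV absorbance, and 0.5 mg/mL across an ordinary cuvette should stop much of the beam. An eightfold difference, if consistent across six replicates, is well beyond normal colony-counting scatter. Survival at one dose does not give an exact transmittance, which is better read directly from absorbance at 254 nm.

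I could therefore conclude that the pyomelanin solution is an effective UV-C filter at this concentration and path length. At a nominal 1,038 J/m², it raised spore survival from about 10% to about 80%, with the pigment responsible for nearly all of that protection.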